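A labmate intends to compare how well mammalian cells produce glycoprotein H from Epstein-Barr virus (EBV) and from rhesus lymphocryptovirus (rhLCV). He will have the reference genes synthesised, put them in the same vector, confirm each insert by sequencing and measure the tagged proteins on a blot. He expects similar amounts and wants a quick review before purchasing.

The matched constructs are sensible, but the source of the rhLCV gene should change. Two records of strain LCL 8664 disagree about gH. Compared with the infectious clone PX501811, the reference NC_006146.1 carries three additional base pairs around codon 614, exchanging four amino acids for five different ones and losing a cysteine. Severely reduced expression from mammalian constructs has been reported for the reference version. The exchange is the leading suspect, though it has not been shown to be responsible.

Nothing in his plan would expose this. The open reading frame is unbroken, overall identity is high, and sequencing will simply confirm that he received what he requested. He could then mistake a weak band for a property of the rhesus virus.

He should also drop the expectation of equal amounts, because how either version compares with EBV gH remains open. Before purchasing, he should translate his design, read it against PX501811 through the region around residue 614, and submit the version that matches the clone.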